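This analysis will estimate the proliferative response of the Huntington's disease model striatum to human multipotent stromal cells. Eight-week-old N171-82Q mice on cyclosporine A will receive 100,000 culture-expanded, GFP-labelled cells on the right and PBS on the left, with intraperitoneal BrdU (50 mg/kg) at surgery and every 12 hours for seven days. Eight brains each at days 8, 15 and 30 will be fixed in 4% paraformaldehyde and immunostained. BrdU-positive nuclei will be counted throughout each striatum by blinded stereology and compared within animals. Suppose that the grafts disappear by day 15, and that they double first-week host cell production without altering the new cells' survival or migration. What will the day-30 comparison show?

At day 30, the right striatum should contain roughly twice as many BrdU-positive nuclei as the left, and the excess can be read as host cells born in response to the graft.

BrdU is available only briefly after each injection, so it marks cells that copied their DNA during the first week, together with their descendants. Those cells keep the label whether or not the graft remains. If twice as many are produced on the right, and the same fraction survives and stays in the striatum on each side, the ratio is preserved. For illustration, 10,000 and 5,000 labelled cells would become 5,000 and 2,500 if half were lost.

BrdU would also enter any human cells that divided that week, so could they inflate the count? They would have to be present at day 30, and the grafts are gone by day 15. Label released as they die is unlikely to matter either. Stromal cells generally divide little in the brain, so they should carry little BrdU, and only a fraction of that could be reused by nearby host cells making DNA. Labelled donor nuclei could contribute at day 8, when GFP will identify them, but the day-30 counts need no such correction.

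We will therefore calculate the right-to-left ratio for each of the eight mice and report the geometric mean with its confidence interval, expecting a value near two. Absolute counts may be lower on both sides than at days 8 and 15 as some new cells die or move away. Because labelling ended after seven days, the result will not describe how fast cells are dividing at day 30. It will show that the extra host cells produced in the first week outlast the graft that prompted them.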